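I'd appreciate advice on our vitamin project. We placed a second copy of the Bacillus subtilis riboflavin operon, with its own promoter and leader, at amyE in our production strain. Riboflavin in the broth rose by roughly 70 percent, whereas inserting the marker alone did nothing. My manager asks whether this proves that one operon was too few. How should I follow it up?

First find out what one operon can do at amyE by itself. Your insertion changed the operon's surroundings as well as its number, and the marker control cannot distinguish those effects. In Streptomyces, a moved cluster can rival two copies or bring no benefit. Those findings are limited and differ among labs, so Bacillus needs its own test.

1. Remove the native operon across the whole region you cloned. Supply riboflavin for growth, and confirm that synthesis has stopped.
2. Insert your construct at amyE in that mutant. Sequence it against your production strain, especially the leader, where differences could alter expression.
3. Confirm the junctions and copy counts in both engineered strains.
4. Grow several independent clones of each with the parent and marker control, all in the same riboflavin-free medium, and compare the spread of titers.

Tell your manager that dosage is supported if the moved operon performs like the marker control and two copies outperform both. If it performs like two copies, moving was enough, though precursor supply may restrict both. A result between them points to both influences.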